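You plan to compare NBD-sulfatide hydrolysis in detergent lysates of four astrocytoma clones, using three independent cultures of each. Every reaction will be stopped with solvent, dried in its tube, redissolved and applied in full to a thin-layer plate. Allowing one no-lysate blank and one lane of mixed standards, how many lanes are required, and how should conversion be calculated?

**Model answer.** One lane per reaction suffices only if preparation has not diverted products elsewhere. Such diversion occurs in proteoglycan purification, where cleaved fragments lacking charged sugars miss the collected fraction. It also affects living cells given NBD-sulfatide, which export most labelled products, so that their chase medium must be analysed.

The error needs a separate fraction that gets left behind. These reactions have none, because each goes onto the plate entire. There are also no intact cells to load, so a delivery reagent such as FuGENE HD is unnecessary.

Run fourteen lanes, comprising twelve reactions, the blank and the standards. Divide product fluorescence by product plus substrate in each reaction lane, subtract the blank's value, and compare clones at equal protein input.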